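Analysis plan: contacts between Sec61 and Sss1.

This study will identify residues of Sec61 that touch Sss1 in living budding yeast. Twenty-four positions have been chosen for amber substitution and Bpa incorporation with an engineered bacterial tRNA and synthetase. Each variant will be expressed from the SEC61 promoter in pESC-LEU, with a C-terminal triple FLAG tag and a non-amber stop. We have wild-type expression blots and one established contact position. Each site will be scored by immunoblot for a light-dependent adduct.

Only constructs on a repaired backbone will be scored. Stock pESC-LEU contains a leucine tRNA gene beginning 463 nucleotides upstream of the LEU2 start codon. It reportedly impairs Bpa incorporation severely, so an unmodified vector could turn true contacts into negatives.

Before mutagenesis, we will verify that the gene's HpaI and SfoI sites are unique, excise the intervening segment, and close the purified, blunt-ended backbone. Acceptance requires a correct junction sequence and growth on medium lacking leucine.

Pilot variants will be grown with 0.5 mM Bpa and with none. Substantial full-length signal in the latter will be classed as readthrough. Complementation will not count as proof of incorporation.

A contact will be called when a shift requires both Bpa and 365 nm irradiation (about 54 kJ per square meter, 15 minutes, on ice). Negatives will be interpreted only after the established contact passes, allowing for Bpa's reach of roughly 3 angstroms.

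Because the interference has no reported fold change, we will also test the established contact on both backbones.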